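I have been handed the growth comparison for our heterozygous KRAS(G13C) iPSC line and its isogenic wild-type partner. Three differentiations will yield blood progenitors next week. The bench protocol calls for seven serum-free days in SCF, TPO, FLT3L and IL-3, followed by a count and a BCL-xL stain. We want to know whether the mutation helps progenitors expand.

That protocol can only answer the question for one medium. These mutants tend to cycle and survive better than wild type in SCF plus FLT3L, yet yield fewer cells when IL-3 is present. Our cocktail could therefore hide the advantage we are looking for.

I need at least three arms: SCF plus FLT3L, that pair plus IL-3, and the full cocktail. Spare cells can go into single cytokines. I will sort lineage-negative CD34+CD43+ cells and plate equal numbers, since mutants make progenitors less efficiently.

On day seven, I will calculate viable cells as viable events × beads added / bead events, then divide mutant by wild type in each arm. Does adding IL-3 take that ratio below one? EdU and Annexin V/7-AAD, with dying cells kept in the death analysis, should explain the counts.

BCL-xL cannot settle this, because survivors can stain brightly in a population that is losing.

The evidence is narrow and other labs report mixed results, so I will check the direction and size in each differentiation.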